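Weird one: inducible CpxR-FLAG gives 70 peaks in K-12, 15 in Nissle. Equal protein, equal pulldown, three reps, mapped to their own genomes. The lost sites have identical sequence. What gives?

My best bet is that CpxR phosphorylation differs, probably with less in Nissle. Your blot and pulldown measure total protein, but phosphorylated CpxR does most of the binding, so a smaller active pool would hold the strongest sites and lose the rest. Different envelope stress, CpxA activity or acetyl phosphate levels could all do that. Regulators vary, though, and some gain peaks when less phosphorylated, often outside promoters, so counts alone can't give you the direction.

First check whether the 15 survivors are among the strongest K-12 peaks, and look at raw coverage over the missing 55. That also tests the second possibility, which is that lower depth or higher background in Nissle pushed real peaks below the calling threshold. Downsample to equal coverage and compare enrichment over input at all 70 sites, separating promoter from non-promoter peaks. Similar enrichment means a calling problem, and you should compare signal across that shared list. Weaker promoter peaks in Nissle fit lower activity there, while stronger ones with losses elsewhere suggest the reverse.

The direct test is a Phos-tag gel blotted for FLAG, using cells grown exactly as for ChIP. Keep lysates cold, run them promptly and don't boil them, because phosphoaspartate is labile. One deliberately boiled aliquot identifies the phosphorylated band by its disappearance. Alongside, run both strains at your current inducer dose and about fourfold higher, which may recover sites in one but raise background in the other. Separately, activate Cpx in both strains with NlpE overexpression or medium buffered to pH 8. For each, do ChIP-qPCR at cpxP, three or four lost sites and a negative region. If the sites return, compare the strains under that condition, sequencing both doses. If Nissle doesn't respond, check its cpxA sequence and try a constitutively active cpxA allele in both.

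If phosphorylation matches, or the sites stay missing once you equalize it, I'd next suspect occlusion by H-NS or another regulator, or a missing binding partner. Identical sites can sit in different surroundings, so compare a kilobase or so on either side. Then put one lost promoter fragment on the same plasmid in both strains and assay it with plasmid-specific primers. Restored binding in Nissle points to chromosomal context, while continued loss points to a protein that differs between the strains.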